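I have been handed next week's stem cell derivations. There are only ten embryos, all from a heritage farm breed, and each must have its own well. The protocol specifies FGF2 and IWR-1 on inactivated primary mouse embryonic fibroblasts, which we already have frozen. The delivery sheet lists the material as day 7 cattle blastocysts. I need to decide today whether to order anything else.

This medium makes me think about the feeder. With stage X chicken cells, primary mouse fibroblasts mostly give differentiation, and I would order STO cells to avoid losing most of the embryos. But these are cattle blastocysts. FGF2 with IWR-1 on primary mouse fibroblasts is an established way to derive bovine embryonic stem cells, so I have no reason to switch. I will thaw our usual feeders a day ahead, keep the bovine protocol's doses, and record how many embryos yield cultures. I do not need to order anything.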